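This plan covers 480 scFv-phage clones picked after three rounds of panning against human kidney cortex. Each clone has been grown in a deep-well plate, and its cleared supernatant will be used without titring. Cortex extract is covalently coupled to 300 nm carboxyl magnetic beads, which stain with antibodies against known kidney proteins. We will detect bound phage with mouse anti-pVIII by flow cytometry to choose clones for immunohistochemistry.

Free phage will remain in the wells throughout primary staining. Washing first would leave nonspecifically stuck phage exposed to ample antibody, so high producers could pass as binders. Free phage probably absorb that excess, keeping background lower and steadier while leaving enough signal to find binders.

The evidence comes from one system and the mechanism is untested. We will therefore first run phage lacking scFv at 10^8 to 10^10/mL, with and without an early wash, and adopt the workflow with the flattest, least variable background. A known binder, if available, will reveal any dimming.

For screening, 40 µL of beads carrying about 200 ng of protein will be incubated with 100 µL of supernatant overnight at 4°C. Anti-pVIII will be added directly at 1 µg/mL for one hour, shaking at room temperature. We will then spin at 8,000 × g for 10 minutes, wash once in PBS and stain with fluorescent anti-mouse secondary at 4 µg/mL.

Each clone's geometric mean over 10,000 events will be divided by the control series average. Clones reaching an arbitrary cutoff of two will be titred, sequenced and tested on sections.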